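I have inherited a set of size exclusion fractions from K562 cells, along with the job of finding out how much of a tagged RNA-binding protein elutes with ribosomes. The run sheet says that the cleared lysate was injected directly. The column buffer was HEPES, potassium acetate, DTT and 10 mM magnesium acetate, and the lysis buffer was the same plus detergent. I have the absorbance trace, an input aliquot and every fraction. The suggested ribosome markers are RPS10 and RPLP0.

Will those two markers tell me where the ribosomes are? I would doubt it if the lysate had been dissociated with EDTA. Taking away magnesium loosens rRNA folding, and RPS10 can then leave the small subunit almost entirely, while some RPLP0 leaves the large one. But this sample was in 10 mM magnesium from lysis to collection, and neither buffer contained a chelator. Both markers are suitable, so I will do the ordinary analysis.

1. I will match the tube numbers to the absorbance trace, allowing for the volume between the detector and the collector. Ribosomes should emerge early, ahead of most soluble protein.

2. I will load the same proportion of every fraction, with input alongside. I need the late fractions too, since any unbound tagged protein counts toward the total. If I need two gels, a shared input sample will let me compare them.

3. I will probe for the tag, RPS10 and RPLP0, keeping exposures below saturation so that I can measure the bands.

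4. I will define the ribosomal fractions from the two markers and the trace. In this buffer, I can take RPS10 as reporting particles that contain a small subunit, whether they are 40S subunits, 80S ribosomes or polysomes.

5. I will subtract background, sum the tag signal in those fractions and divide by the tag signal across the whole run. If any lane received a different proportion of its fraction, I will first divide its signal by that proportion.

I will report the answer as the share of tagged protein that co-elutes with ribosomes. That wording matters because another large complex could emerge in the same place. The fractions and antibodies I already have are enough for the question I was given, so I can start the gels today.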